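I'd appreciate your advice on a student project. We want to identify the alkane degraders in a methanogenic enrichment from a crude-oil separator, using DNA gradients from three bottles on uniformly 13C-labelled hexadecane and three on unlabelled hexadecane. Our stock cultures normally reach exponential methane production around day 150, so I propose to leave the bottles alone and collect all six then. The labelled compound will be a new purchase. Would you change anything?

I would make day 150 provisional and measure the gas as you go. On uniformly labelled hexadecane, enrichments like yours can start many weeks late. Your student could then be comparing different growth stages, with too little heavy DNA to work with. Whether the isotope or something in the preparation is responsible is unknown, and you cannot predict the delay, if any, for your culture and new lot.

Add several spare labelled bottles and three substrate-free controls, all inoculated from the same culture as the rest. Leave a few extra months in the project.

Have the student read headspace methane in every bottle weekly or fortnightly, subtract the control mean, and plot both treatments. Collect the unlabelled bottles during their exponential rise. Collect labelled bottles during theirs, leaving inactive ones to incubate, since late starters can still provide usable DNA. Then compare gradients from those corresponding phases.

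If both treatments rise together, use one collection day. If the labelled bottles trail, wait for them.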